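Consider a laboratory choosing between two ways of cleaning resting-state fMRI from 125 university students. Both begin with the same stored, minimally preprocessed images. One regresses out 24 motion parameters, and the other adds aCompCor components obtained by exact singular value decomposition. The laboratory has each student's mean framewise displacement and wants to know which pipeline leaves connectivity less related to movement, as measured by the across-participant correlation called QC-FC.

A hasty ranking by signed mean QC-FC could reward a pipeline whose large positive and negative correlations merely cancel. The comparison therefore needs the median absolute value as well.

It does not need repeated processing. Repetition matters when a pipeline contains a randomly initialized step such as ICA-AROMA, particularly with DiCER afterward. Identical images can then give different cohort scores, and one reports the mean and range of about ten full reruns. Here, least-squares regression and an exact decomposition act on fixed inputs, so a second run would return the same residuals.

Run each pipeline once, with the same participants, filter and parcellation. Correlate every edge with mean framewise displacement and report both summaries. To assess sampling uncertainty, resample students with replacement, use each resample for both pipelines, and recompute the difference. The 2.5th and 97.5th percentiles give a 95% interval. Before choosing, inspect the rank correlation between QC-FC and inter-regional distance, and confirm that familiar networks remain distinct after cleaning.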